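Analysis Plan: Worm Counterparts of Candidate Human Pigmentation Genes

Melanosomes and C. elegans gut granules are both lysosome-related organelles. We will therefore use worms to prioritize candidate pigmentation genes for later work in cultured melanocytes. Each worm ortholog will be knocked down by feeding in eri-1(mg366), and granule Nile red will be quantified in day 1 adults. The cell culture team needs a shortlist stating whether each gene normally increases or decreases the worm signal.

Rationale. Direction will not be assigned from the primary screen alone. Although many eri-1 effects are simply milder in wild-type N2, some are inverted, as happens with obr-2, daf-9 and elt-2. A shortlist based on one strain could therefore pass on the wrong role for a gene.

Wild-type comparison. Every hit will be retested in four biological replicates of N2. The effect will be log2(clone mean / empty-vector mean), calculated within strain, and the two strains' effects will be plotted against each other. Clones with opposite signs will be retained for confirmation. Where replicate scatter prevents us from telling weakening from inversion, the retest will be repeated.

Confirmation. Retained clones will be assayed in N2 and eri-1 concurrently, using one bacterial culture per clone and animals of matching stage. Each assay will carry empty vector and pgp-2 RNAi, which should decrease fluorescence. Developmental arrest and intestinal damage will be recorded.

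Genetic test. For inversions confirmed in healthy animals, a mutant allele or rescue will determine which direction represents loss of function in the whole worm.

Optional work on mechanism. The explanation is an open question, with stronger or more widespread silencing, eri-1 physiology and run differences all possible. Only after the steps above will we dilute the RNAi bacteria and then compare intestinal with neuronal knockdown, an approach whose value for these inversions has yet to be shown. If dilution gives eri-1 the N2 direction, we will infer that RNAi strength matters, through either depth or tissue range. Opposing intestinal and neuronal effects would favor tissue range.

Decision rules. Hits with the same sign in both strains will be shortlisted with that sign, even if weaker in N2. Inversions absent from the concurrent assay will be set aside as probably due to the run. Genes with lasting inversions in healthy animals will stay on the shortlist with both results shown, and their role will be entered once the genetic test supplies it.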